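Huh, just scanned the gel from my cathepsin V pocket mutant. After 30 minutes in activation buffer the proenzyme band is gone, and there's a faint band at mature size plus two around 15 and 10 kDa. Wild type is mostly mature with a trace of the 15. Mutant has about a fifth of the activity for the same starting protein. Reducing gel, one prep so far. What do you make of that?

Most likely the mutation has loosened the fold, so the enzyme activates and then digests itself. The 15 and 10 kDa pieces add up to about mature size, and the trace in wild type suggests an existing weak spot that is now more exposed. The surviving enzyme could be fully active, so don't attribute the fivefold drop to pocket chemistry yet.

I'd check in this order, then confirm on a second prep:

1. Sample activation at 0, 2, 5, 10, 20 and 30 minutes for activity and a gel. An early activity peak that falls as fragments appear supports autolysis. Stop gel samples with 50 µM E-64 before adding SDS, since cleavage can happen in sample buffer.
2. Run a nonreducing lane. If the pieces migrate together, you have a nicked, disulfide-linked enzyme, which may retain activity.
3. Titrate both enzymes with E-64 and compare rates per active site. Equal rates mean you simply have less enzyme, while a lower rate points to altered binding or catalysis.

If it is autolysis, stop activation at the peak, or try a lower temperature or half a pH unit higher, and assay immediately. Should fragments still appear as early as the mature band, try activating with pepsin while the cathepsin is reversibly blocked with MMTS, then add pepstatin and DTT.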